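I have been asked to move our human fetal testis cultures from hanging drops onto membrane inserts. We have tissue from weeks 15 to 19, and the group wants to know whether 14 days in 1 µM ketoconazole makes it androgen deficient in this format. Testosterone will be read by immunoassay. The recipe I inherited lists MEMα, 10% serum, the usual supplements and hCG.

A quick run with that recipe could wrongly suggest that ketoconazole fails on inserts. Added hCG can mask suppression, probably by driving synthesis against a partial enzyme block. Even tissue this old makes enough testosterone unaided, so I will split each fetus's tissue between vehicle and drug without hCG or LH. Only a separate responsiveness arm gets hCG, at 1 IU/mL. I will pool each insert's 48-hour collections and calculate percentage suppression as 100 × (1 − treated/same-fetus vehicle mean). Laboratories disagree about masking, so my pilot will compare vehicle and drug both with and without hCG.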